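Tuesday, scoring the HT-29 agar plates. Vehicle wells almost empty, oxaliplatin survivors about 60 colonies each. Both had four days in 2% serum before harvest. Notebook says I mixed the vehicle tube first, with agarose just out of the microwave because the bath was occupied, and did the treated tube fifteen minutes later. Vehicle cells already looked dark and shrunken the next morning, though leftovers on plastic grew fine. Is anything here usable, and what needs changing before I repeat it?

I almost certainly cooked the vehicle cells. They got the hottest agarose, looked dead overnight and grew fine on plastic. The comparison is unusable. The treated wells show that some survivors form colonies, but even those counts may be reduced by heat.

Next time I'll book the bath, equilibrate the agarose for at least 20 minutes at 37°C if low-melting or 40°C if standard, and measure its temperature before adding cells. Both arms will come from one batch, at 0.35% final with matched viable counts, in alternating plating order.

Days in low serum may also suppress untreated cells' colony formation, even in full-serum agar, exaggerating the survivors' gain. That's uncertain for HT-29, so before spending more survivors, I'll plate untreated cells after four days in 2% or 10% serum and check them the next morning and at one week. If only the 2% cells stall, I'll run vehicle and oxaliplatin at both serum levels. If both stay bright but don't divide, I'll check the gel and cell stock.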